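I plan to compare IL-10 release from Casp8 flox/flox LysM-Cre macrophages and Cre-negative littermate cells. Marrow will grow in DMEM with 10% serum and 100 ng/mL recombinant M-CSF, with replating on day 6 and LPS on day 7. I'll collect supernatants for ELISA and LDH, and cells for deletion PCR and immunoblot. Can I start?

**Best answer:** Removing a survival gene from growing cells can select for exceptions, much as isolating mycobacteria without their essential ESX-5 secretion system selects for leaky envelopes that make it dispensable. That requires the loss to hurt while the population is being established. In flox/null marrow grown in L929 medium, one excision may kill progenitors early, leaving undeleted cells.

You have two floxed alleles and high-dose recombinant M-CSF, the combination that can yield deleted macrophages, perhaps by delaying complete loss. Not every lab gets the same outcome, but your PCR and blot already check that. Start as written, with no necrostatin-1 or Ripk3 cross.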